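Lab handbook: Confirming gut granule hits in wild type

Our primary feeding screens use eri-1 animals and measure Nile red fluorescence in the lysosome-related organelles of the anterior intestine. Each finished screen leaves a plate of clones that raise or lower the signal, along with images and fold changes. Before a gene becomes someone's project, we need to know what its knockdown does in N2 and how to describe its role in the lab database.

Expect many effects to shrink in N2 and a handful to point the opposite way, sometimes strongly. Treating eri-1 as an amplified N2 allows sign changes only near zero, so it would lead you to throw these genes away.

1. Run both strains in the same sessions at matched stages, so that batch and age do not masquerade as strain differences.
2. Include empty vector, pgp-2 and glo-3. The latter two are needed for granule biogenesis and should dim both strains.
3. Compute log2(knockdown signal / same-strain empty-vector signal) with a confidence interval. Separate baselines account for differences in normal staining.
4. **Test two-sided and keep clones that contradict the screen.** This matters most, because filtering for agreement removes every reversal.
5. Graph N2 against eri-1, drawing the identity line and both zero axes. Examine the quadrants where signs disagree, which a high correlation can conceal.
6. Label each hit retained, weakened, unresolved or reversed. Reversal requires intervals on opposite sides of zero and an independent repeat, which guard against noise.
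7. Review reversed hits for arrest, small bodies and gut damage, since sickness can alter uptake indirectly.
8. Feed eri-1 a dilution series of the clone in empty-vector bacteria. Recovering the N2 direction suggests that partial and severe depletion have opposite outcomes.
9. If dilution does not recover it, compare gut-restricted with neuronal knockdown. Enhanced RNAi reaches neurons, where a gene might oppose its role elsewhere.
10. Obtain mutant or tissue-specific rescue evidence before entering a reversed gene as a positive or negative regulator, since RNAi has supported both labels.

Apply these steps to gut-specific genes too. They are reasoned checks resting on limited evidence, and both mechanisms remain unproven. The physiology of eri-1 itself could also contribute.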